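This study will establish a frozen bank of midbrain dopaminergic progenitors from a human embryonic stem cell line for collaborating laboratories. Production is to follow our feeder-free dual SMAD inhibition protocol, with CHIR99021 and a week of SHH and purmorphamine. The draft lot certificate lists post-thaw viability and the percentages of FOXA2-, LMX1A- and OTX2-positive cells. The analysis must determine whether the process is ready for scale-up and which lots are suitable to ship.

**Primary measure.** Identity will be scored as 100 × EN1/LMX1A double-positive cells ÷ all nuclei. The draft certificate needs this addition because its three markers can be high while EN1 is low. For at least one human line, maintaining purmorphamine through patterning sharply increases the proportion expressing EN1 on day 13 and leaves those three percentages unchanged. Widespread FOXA2 will therefore justify neither withdrawal nor lot release.

**Baseline.** We will stain the usual harvest for EN1, LMX1A, FOXA2 and OTX2. A process that already gives high co-expression will be retained. A deficit in several markers will prompt general troubleshooting before any banking.

**Schedule comparison.** If the deficit is confined to EN1, one differentiation will be divided between the existing withdrawal and 2 µM purmorphamine maintained until patterning ends. No other condition will differ. Both arms will be fixed on day 16, stained together and counted with common thresholds. Wells will be averaged within each arm, and the independent differentiation will be the unit of replication.

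**Decision rule.** Extension must increase the primary measure while preserving FOXA2 and OTX2. Because the evidence for extension itself comes from a single line, two further differentiations must confirm the advantage before adoption.

**Fallback.** Without that advantage, we will keep the existing withdrawal and harvest on day 16. Persistently low EN1 will then be addressed by adjusting the CHIR99021 boost. The starting point is 0.8 µM from day 0 and 7 µM on days 11 to 16 in Neurobasal/B27, with retitration if KnockOut serum replacement is present. We will not keep rescheduling FGF8, since under short Hedgehog exposure this fails to give robust EN1 and can reduce TH.

**Release.** Certificates will describe progenitor identity and make no claim about graft performance. We will set acceptance limits before production, scale up the selected schedule, and ship only lots that meet the EN1/LMX1A limit as well as the original criteria.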